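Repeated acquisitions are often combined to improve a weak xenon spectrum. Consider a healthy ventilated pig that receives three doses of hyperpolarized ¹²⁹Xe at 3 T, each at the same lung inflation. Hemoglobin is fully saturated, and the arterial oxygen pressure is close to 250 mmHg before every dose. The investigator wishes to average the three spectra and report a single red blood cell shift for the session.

Averaging requires that the peak occupy the same position in each acquisition. In pigs this can fail when oxygen pressure changes, because their red cell shift declines as pressure climbs, apparently even in saturated blood, while the membrane peak stays still.

Here the pressure was the same for every dose, so ordinary averaging is appropriate and no oxygen correction is needed. Reference each spectrum to its gas peak, align the phases, average, and fit using starting values read from that average. Report the resulting shift together with the pressure of 250 mmHg.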